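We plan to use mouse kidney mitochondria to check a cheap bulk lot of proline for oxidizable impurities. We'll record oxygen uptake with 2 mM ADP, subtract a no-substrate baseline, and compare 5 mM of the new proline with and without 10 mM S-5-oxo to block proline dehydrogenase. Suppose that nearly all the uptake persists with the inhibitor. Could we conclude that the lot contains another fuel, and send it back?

Many people would first blame fuels left inside the mitochondria, but your no-substrate baseline accounts for those.

The weaker link is that you identify something by what remains after a block. Any target activity that escapes the block lands in the remainder and gets the wrong name. Where the blocker hardly works in the chosen material, almost the entire signal is misassigned.

In your test, the remainder would be called contamination. Ordinary proline oxidation would be counted against the supplier, and even a perfectly pure lot could be rejected.

In fact, the outcome you describe is what I'd expect from pure proline. S-5-oxo is tissue dependent: 10 mM inhibits proline-driven respiration in mouse liver mitochondria, but makes essentially no difference in kidney. Why is still an open question. Since tetrahydro-2-furoic acid (THFA) inhibits in both, uptake that resists S-5-oxo can still belong to proline dehydrogenase.

Replace it with THFA at 2, 5 and 10 mM, and run the new lot beside a trusted one on the same mitochondrial preparation. Use exactly 5 mM of each, because proline competes with the inhibitor. Both should decline with dose. Don't demand zero uptake, since a competitive block can leave some activity. Suspect an extra fuel, and send a sample for chemical analysis, if the new lot consistently leaves more THFA-resistant respiration than the trusted one.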